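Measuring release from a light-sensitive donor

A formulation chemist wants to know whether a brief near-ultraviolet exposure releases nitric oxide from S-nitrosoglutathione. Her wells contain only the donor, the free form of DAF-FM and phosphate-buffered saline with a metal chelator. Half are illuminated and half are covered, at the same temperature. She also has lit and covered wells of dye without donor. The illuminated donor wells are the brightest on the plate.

Plain saline calls for caution when light is applied to living cells. Their nitric oxide response can disappear or reverse according to the respiratory fuel supplied, which is why pyruvate is a sensible default in cellular red-light assays. These wells, however, contain no cells or mitochondria. Light acts directly on the donor, and nothing is respiring. The chemist can keep her buffer and use the ordinary blank-corrected comparison.

Subtract the lit dye-only reading from the lit donor reading, and do likewise for the covered wells. The light-dependent signal is the corrected lit value minus the corrected covered value. Repeat with independently prepared solutions, and report the mean difference with its confidence interval. Confirm that readings lie within the detector's linear range and that a nitric oxide scavenger suppresses the increase. Since the fluorescent product accumulates, use slopes if relative release rates are wanted.

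An increase that passes these checks supports light-driven release. There is no reason to add pyruvate or to compare fuels.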